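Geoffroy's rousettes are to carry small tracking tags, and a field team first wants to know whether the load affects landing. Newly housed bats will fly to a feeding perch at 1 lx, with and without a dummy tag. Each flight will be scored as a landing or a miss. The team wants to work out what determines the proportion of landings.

Train at about 28 lx until each bat achieves 80% success on two consecutive days, then retrain to that criterion at 1 lx with the layout unchanged.

To see why, ignore lucky finds and write:

P(landing) ≈ P(location learned) × P(landing given location learned).

Dim training can hold the first factor near zero, making landings rare whatever the tag does. Light probably raises that factor by letting bats see the layout. Dim retraining then confirms that the second is high.

Evidence is sparse and comes from Egyptian fruit bats, so check transfer in your first animals.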